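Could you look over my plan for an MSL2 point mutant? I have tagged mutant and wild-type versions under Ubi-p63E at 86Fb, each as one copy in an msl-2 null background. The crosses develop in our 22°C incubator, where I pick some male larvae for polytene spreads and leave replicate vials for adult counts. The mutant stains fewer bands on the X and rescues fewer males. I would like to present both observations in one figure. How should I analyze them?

You can analyze them in the usual way and interpret them together. The thing I look for with this promoter is a difference in rearing temperature between assays. Ubi-p63E transgenes can yield more protein at 18°C than at 25°C, the reverse of GAL4/UAS, although the evidence is limited to co-expressed MSL1 and MSL2 at 86Fb. Larvae cooled for spreads may then carry more protein than flies raised for counting. All your animals develop at 22°C, so that mismatch cannot arise, and you need no temperature comparison.

1. Image both genotypes with identical settings, and score X-linked bands blind. Treat each larva as a replicate, because nuclei from one animal are not independent.
2. For each cross, divide the number of rescued males by the number of sisters of the corresponding genotype. Compare constructs across independent crosses.
3. Run your routine blot of male larvae to see whether the mutation changes protein abundance.

If abundance is similar, report that the mutation impairs both X binding and male rescue under the same conditions.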